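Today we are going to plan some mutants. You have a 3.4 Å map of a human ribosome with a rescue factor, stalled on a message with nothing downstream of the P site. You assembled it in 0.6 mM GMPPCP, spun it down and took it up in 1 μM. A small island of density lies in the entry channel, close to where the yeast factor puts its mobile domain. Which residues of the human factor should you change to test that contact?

Before you order primers, ask whether that island is protein at all. If it is GMPPCP, your mutants will probe a contact that you never observed.

You left the channel empty, and a surface that grips RNA can also grip a free nucleotide. The final buffer misleads you here. The real concentration is roughly the buffer value plus the fraction carried over times the assembly value, so 3% carryover gives 19 μM. Nor can you dismiss binding with a guessed affinity.

So measure the island against a nucleotide in your map. A triphosphate is about half a kilodalton, while a 70-residue domain is about eight and should show secondary structure. If the island is nucleotide-sized, fit GMPPCP first, looking for a stacked base and phosphates beside basic residues or magnesium. Compare other additives, refining in one half-map and checking in the other.

If the fit holds, call it a probable product of reconstitution and shelve the mutants. We have little evidence on how often this happens, so your next experiment is a preparation with that analog omitted or replaced.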